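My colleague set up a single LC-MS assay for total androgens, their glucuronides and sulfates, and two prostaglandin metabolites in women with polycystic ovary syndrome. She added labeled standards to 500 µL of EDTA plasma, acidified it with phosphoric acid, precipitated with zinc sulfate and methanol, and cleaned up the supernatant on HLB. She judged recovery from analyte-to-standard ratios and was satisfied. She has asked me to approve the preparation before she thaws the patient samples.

I would change the pretreatment first. Bound analytes can be lost with the pellet, and phosphoric acid can make recovery worse. Her ratios would conceal this whenever standard and analyte disappear together. Brief proteinase K digestion can improve recovery, probably by releasing what the protein holds.

She should omit the acid. After mixing in the standards, she should add 10 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2 and shake hard at 37 °C for 15 minutes. Precipitation follows, with 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. After shaking and then spinning at 3,200 × g, each for 10 minutes at 4 °C, she can combine 750 µL of supernatant with 450 µL of water and load the HLB at about 25% methanol.

Evidence for this change is limited and does not rule out other acids. I will approve it once she has compared digested and undigested aliquots, examining both native yields and raw-area recoveries at three spike levels.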